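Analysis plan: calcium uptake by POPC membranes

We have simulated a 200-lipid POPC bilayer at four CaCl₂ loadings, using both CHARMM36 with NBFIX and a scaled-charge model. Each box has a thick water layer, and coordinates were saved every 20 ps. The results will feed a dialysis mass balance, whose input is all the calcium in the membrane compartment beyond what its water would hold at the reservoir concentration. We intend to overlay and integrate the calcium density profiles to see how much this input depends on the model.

A hasty result that reported only ions touching lipids would leave out water-separated calcium, which belongs in this mass balance. Contact counts are needed when the question is direct binding. Hydrated and coordinated ions can share a depth, so similar profiles can conceal much weaker binding with NBFIX. Our input, however, is total accumulation, to which an ion contributes equally in either state. We will therefore use the profiles as intended.

1. Discard the initial period during which calcium is still accumulating at the surface. Confirm that ions subsequently move back and forth between the interface and the solution, since a steady profile alone could reflect trapped ions.

2. Center the bilayer in every frame. Calculate number densities of calcium, chloride and water along the membrane normal, using identical bins for both models.

3. Check that the profiles level off in the region farthest from the membrane. If they do not, add water and rerun, because an error in this baseline carries through the entire integral.

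4. Measure the calcium-to-water number ratio, r, in that region. Estimate bulk concentration as 55.5 M × r. Equal salt loadings need not produce equal bulk concentrations.

5. Calculate the surface excess per leaflet as Γ = ½ ∫[ρCa(z) − rρwater(z)] dz, integrating over the full box height. Multiply Γ by the area per lipid to obtain excess ions per lipid.

6. Estimate uncertainty by repeating the calculation in time blocks that are much longer than a typical ion's stay at the interface.

7. Plot the excess against bulk concentration, with one point per simulation, and compare the models at the reservoir concentration.

We will report this plot alongside the overlaid profiles. If the excesses agree within uncertainty, the two models supply the same input to the mass balance.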